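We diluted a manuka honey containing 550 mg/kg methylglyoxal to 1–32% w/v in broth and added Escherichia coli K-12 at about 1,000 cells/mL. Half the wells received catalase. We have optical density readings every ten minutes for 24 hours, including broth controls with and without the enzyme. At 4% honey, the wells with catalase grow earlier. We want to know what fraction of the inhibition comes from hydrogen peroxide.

This honey is rich in methylglyoxal (MGO), whose inhibition catalase can also weaken. Dilute manuka mainly lengthens lag, so define delay D as the extra time, relative to corresponding broth controls, to reach 10% of untreated maximum density.

If delays add, P = D(honey) − D(honey + catalase) contains both peroxide removal and MGO rescue. Estimate the latter using identically diluted artificial honey containing 550 mg/kg MGO: R = D(MGO) − D(MGO + catalase).

Peroxide's share therefore lies roughly between (P − R)/D(honey) and P/D(honey). This adjustment is unvalidated, so also measure peroxide directly.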